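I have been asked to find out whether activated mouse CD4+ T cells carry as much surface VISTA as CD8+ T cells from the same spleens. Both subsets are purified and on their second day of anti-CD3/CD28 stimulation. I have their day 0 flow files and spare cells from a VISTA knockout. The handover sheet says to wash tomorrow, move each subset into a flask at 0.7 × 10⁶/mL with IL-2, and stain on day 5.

Tomorrow's transfer could decide my answer. Activated mouse CD8+ cells can raise VISTA and express it for over two weeks, but they lose it from the surface within a day of being reseeded below about 3 × 10⁶/mL. Kept dense, they hold it for at least three days. If I follow the sheet, my reference population will probably be negative, and I might conclude that activation switches VISTA off.

I cannot assume that CD4+ cells behave the same way, because that has not been established. Even the CD8+ threshold comes from a single laboratory. I will therefore calibrate both subsets.

1. I will stain each before reseeding, with a viability dye and knockout cells to define background.
2. I will seed each at 0.5, 1, 2, 3 and 5 × 10⁶ live cells/mL in flat-bottom 96-well plates, taking 200 µL per well as a reasonable first choice.
3. I will watch viability and medium color, since crowded blasts use up medium quickly. To feed them, I will remove part of the medium and replace exactly that amount.
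4. I will stain again after 24 hours and on day 5, then choose the lowest density that preserves staining and viability in both subsets.
5. For the real comparison, I will return both to that density after every wash or split. The maximum volume is the live count divided by the target concentration, so 12 million cells at 3 × 10⁶/mL get 4 mL.
6. If I need larger vessels, I will also match cells per area, because nobody knows whether contact or a soluble factor is responsible. That is concentration times volume divided by growth area, or roughly 2 × 10⁶/cm² for my wells at 3 × 10⁶/mL.

With handling matched in this way, I can reasonably attribute a difference to the subsets themselves.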